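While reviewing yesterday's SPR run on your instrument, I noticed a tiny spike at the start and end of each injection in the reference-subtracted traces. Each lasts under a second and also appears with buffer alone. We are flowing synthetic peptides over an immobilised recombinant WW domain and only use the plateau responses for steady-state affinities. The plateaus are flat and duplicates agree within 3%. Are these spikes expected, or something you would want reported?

Those spikes are expected, and there's no need to report them. The sample reaches the reference and active flow cells a fraction of a second apart, so subtraction leaves a brief blip at each end of the injection. Valve switching can contribute too. Seeing them with buffer alone fits that explanation, and with flat plateaus and duplicates within 3%, they won't affect your affinities.

Carry on with the analysis, subtracting the buffer injections and averaging a few seconds of plateau that end shortly before the closing spike.

Do let us know if spikes start appearing mid-injection, last several seconds, or leave a step in the baseline, as that can indicate air or a fluidics problem.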